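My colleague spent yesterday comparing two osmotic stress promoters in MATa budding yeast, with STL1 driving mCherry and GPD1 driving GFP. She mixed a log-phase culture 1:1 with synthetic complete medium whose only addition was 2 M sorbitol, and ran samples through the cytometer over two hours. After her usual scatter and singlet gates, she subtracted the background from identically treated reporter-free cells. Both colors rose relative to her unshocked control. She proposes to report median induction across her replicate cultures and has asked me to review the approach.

Her approach is sound, and she should go ahead with it.

There is a setting in which I would question sorbitol with a red reporter. When MATa cells receive high-dose alpha factor together with 1 M sorbitol, something like a third can die within two hours. Those cells may fluoresce red and pass for a subpopulation that activated just one pathway. In that setting I would recommend KCl and a viability count under the combined treatment.

Here, sorbitol was the only addition to the medium. The cells received no pheromone, so the combination responsible for that death is absent. A final concentration of 1 M sorbitol is an ordinary shock that yeast normally tolerate well, and she has no reason to change osmolytes or repeat the work on that account.

She should keep her gates and calculate each reporter's background-corrected median at each time point. She can then compare it with the matching unshocked value and show the variation among replicates. The rise in both colors can be read as induction of the two promoters.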